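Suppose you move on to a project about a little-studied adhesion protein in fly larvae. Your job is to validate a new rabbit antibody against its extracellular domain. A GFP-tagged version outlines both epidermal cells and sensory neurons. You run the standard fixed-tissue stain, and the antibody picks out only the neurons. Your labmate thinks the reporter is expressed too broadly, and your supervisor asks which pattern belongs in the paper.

Try the antibody on living tissue before you choose. Give unfixed fillets 15 minutes in primary at room temperature, with no detergent in the saline. Rinse them, fix them, and only afterward permeabilize and add the secondary.

Why bother, when the neurons look so good? Because fixation can hide a protein from an antibody in one tissue and spare it in the next. Basigin behaves this way. Fix first, and the rat antibody shows you neurons and neuromuscular junctions with a blank epidermis. Let it bind first, and the epidermis appears. That antibody is also said to need Tween-20 instead of Triton X-100, though Tween alone won't bring the epidermis back.

Now, this is qualitative experience with a single antibody, and yours may differ. So cross both staining orders with both detergents, include samples without primary, and image them all alike. Remember that you will reach only exposed epitopes, and may cluster them. If epidermal signal appears, ask whether it matches your reporter and disappears after epidermal knockdown.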